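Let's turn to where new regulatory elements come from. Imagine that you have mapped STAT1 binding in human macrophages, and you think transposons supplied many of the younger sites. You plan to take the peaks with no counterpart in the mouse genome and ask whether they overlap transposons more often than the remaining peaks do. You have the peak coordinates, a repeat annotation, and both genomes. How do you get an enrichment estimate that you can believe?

Build your no-counterpart group from peaks that fail in both pairwise chains and an independently constructed multispecies alignment. Do that before you count a single transposon. With assemblies matched, run liftOver at minMatch 0.1, and also ask Ensembl EPO whether at least one base of each peak aligns to a mouse base. A yes from either puts the peak in your alignable group.

Why bother? Every aligner makes choices about anchoring and filtering, and those choices lose real orthologs. Two aligners can lose equally many while losing different ones. If you use liftOver alone, your supposedly young group contains old sequence, perhaps as much as half of it, and your enrichment describes that mixture. That proportion rests on slim evidence, so see how many of your own peaks change groups.

Check that the sources agree where both give a location, and that some rescued peaks sit between the expected genes. Now compare transposon overlap between groups, and repeat with a stricter aligned-base cutoff. Even then, remember that failing twice does not prove that a sequence is young.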